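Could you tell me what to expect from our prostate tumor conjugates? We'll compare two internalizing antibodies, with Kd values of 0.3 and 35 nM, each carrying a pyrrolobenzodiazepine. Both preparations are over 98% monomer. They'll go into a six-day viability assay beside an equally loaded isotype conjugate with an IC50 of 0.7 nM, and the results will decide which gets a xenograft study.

Aggregation would be most people's first worry, but your preparations are clean enough. Notice, though, that your baseline is a damaging treatment in its own right, and the more a baseline does, the less remains for a candidate to add. In DNA damage assays on differentiated airway cultures, the repair inhibitors given to controls raise damage themselves, for unknown reasons, making test chemicals harder to detect.

Your isotype narrows the window similarly. At 0.7 nM, occupancy should be about 70% for one antibody and 2% for the other. Expect the tight binder to stand out, while the other may track the isotype, probably because nonspecific killing gets there first.

Please don't drop it for that. Evidence is sparse, but the ranking can reverse in tumors. If both conjugates bind specifically, take both into mice with the isotype, and reduce equimolar doses threefold until they diverge. Decide only after three weeks of blood levels and six to seven weeks of watching for regrowth.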